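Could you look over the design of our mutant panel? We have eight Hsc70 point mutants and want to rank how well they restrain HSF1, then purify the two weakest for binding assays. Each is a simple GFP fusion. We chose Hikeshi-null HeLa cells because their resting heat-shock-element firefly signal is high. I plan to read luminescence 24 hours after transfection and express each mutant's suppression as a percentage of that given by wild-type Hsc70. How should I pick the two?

Firefly light reflects both how fast luciferase is made and how long it stays active, and luciferase is itself an Hsc70 client. Without Hikeshi, your fusions will mostly remain beside it in the cytoplasm, away from nuclear HSF1. Expect even wild-type Hsc70 to increase the signal, so an inactive mutant could look like your best repressor.

1. Before ranking anything, add the same classical nuclear localization signal to all nine constructs. Confirm comparable nuclear levels by imaging, and titrate them.
2. Include Hikeshi rescue, plus untargeted and export-tagged wild-type controls.
3. Divide each reading by that from parallel wells expressing the same luciferase constitutively at the same chaperone dose.
4. Give constitutive cytoplasmic and nuclear luciferase wells 25 μg/ml cycloheximide for two hours, and compare treated/untreated ratios with and without chaperone. Evidence for the rise is narrow, and enzyme protection is only its suspected cause.
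5. Purify the mutants that reach the nucleus yet do least to lower both light and HSF1-dependent transcripts, such as HSPA1A and DNAJB1.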